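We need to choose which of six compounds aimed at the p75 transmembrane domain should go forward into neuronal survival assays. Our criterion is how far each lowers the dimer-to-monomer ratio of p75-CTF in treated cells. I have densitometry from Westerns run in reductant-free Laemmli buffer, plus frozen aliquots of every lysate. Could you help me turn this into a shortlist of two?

A ranking from those numbers could reward compounds that merely change how much monomer reaches its band. Reductant-free p75-CTF can smear, probably by aggregating, so monomer gets undercounted.

Before choosing, rerun your aliquots, including vehicle, in sample buffer containing 1% β-mercaptoethanol, with equal heating and standing times. This should remove the smear yet preserve the Cys257 dimer, which standard 5% buffer may split. The dose reflects one group's experience, so verify it on vehicle lysate at 0%, 1% and 5% in well-spaced lanes. Then rank the compounds by their new ratios divided by the vehicle ratio.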